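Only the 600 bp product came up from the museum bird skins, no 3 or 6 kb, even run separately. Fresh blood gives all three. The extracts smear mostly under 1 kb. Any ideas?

The skin DNA is almost certainly too fragmented. With the smear mostly under 1 kb, few if any molecules span 3 or 6 kb, and neither extra cycles nor repair enzymes will rejoin them.

Redesign the targets as overlapping 200 to 400 bp amplicons, dropping to 100 to 150 bp for poorer skins, and amplify neighbouring pieces in separate pools. Add BSA at about 0.4 mg/mL and use a uracil-tolerant polymerase. For many specimens, short-read libraries are easier, with shallow sequencing for mitochondrial targets or capture for nuclear ones. Skip shearing.

Sequence the 600 bp product first, since modern contamination amplifies readily. Work away from the blood samples, include extraction blanks, and confirm variants in two independent PCRs, because damage mimics C to T changes.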